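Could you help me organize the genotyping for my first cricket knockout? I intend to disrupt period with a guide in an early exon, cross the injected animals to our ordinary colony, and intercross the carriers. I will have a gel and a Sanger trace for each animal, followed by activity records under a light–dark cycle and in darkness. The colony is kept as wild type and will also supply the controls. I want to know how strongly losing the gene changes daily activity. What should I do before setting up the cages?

A quick comparison could understate the knockout effect and give your mutants the wrong genotype. A wild-type label does not exclude an existing null: one white-eyed Gryllus bimaculatus colony has a period deletion that stops exons 2 and 3 from amplifying. Homozygotes resemble PCR failures, carriers should sequence normally, and an edit paired with the deletion would pass as homozygous. Homozygous males remain nocturnal under a light–dark cycle but lose normal rhythms in darkness, so they could easily end up as controls. Your colony may be free of it, but check before you breed.

First, see whose status is already settled. Two alleles at the target in an uninjected animal show that both chromosomes amplified there. An unedited animal also needs only routine sequencing if it, or each of its parents, has verified intact sequence and normal copy number throughout the gene. Never clear an injected animal on a mixed trace, which mosaic editing can produce from a single chromosome.

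For the rest, amplify exons 2 and 3 and exon 1, which the known deletion spares. Include an unlinked amplicon and known wild-type DNA, and repeat the extraction or reaction if either fails. Isolate animals that lack exons 2 and 3 despite good controls. Confirm their loss with amplicons spaced along period and by sequencing head cDNA amplified from exon 1 to exon 16.

That gel will miss carriers, so follow it with replicate qPCR on leg DNA. Divide the exon 2 quantity by that of a single-copy autosomal reference, then by the same ratio from an uninjected animal with two exon 2 alleles. Validate the assay on animals of known copy number, as its accuracy for this job is unproven. Accept values near 1 and rerun unclear ones. Near 0.5 or zero, test exon 3 to rule out primer mismatch, and remove confirmed cases from breeding. The result counts exon copies and does not tell you what causes a rhythm defect.

Should you find the deletion, start by trying to raise all founders, outcross mates and controls from parents with two intact copies. Measure copy number again in their young and in edited animals that appear homozygous.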